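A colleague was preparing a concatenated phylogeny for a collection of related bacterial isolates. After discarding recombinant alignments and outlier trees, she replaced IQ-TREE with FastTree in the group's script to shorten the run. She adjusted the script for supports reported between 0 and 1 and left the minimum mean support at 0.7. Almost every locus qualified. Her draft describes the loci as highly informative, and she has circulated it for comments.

The description is premature. She converted the units correctly, but FastTree's SH-like supports generally sit well above IQ-TREE's SH-aLRT supports on data like these. Swapping programs alone can lift retention from around half to nearly everything, leaving the filter with little effect.

She should first rescore a sample using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Each score is the sum of internal supports, divided by the number of internal branches including those at zero, and then by 100. This will show how large the gap is in her collection.

My preferred repair is to process every locus that way and cut at 0.7–0.75, accepting a run roughly five times longer. Otherwise, she could score about 50 representative loci in both programs and raise the FastTree threshold until the decisions match best. That approach is unvalidated, so she should test it on separate loci and abandon it if the rankings disagree badly.

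The revised draft should give the program, model and proportion retained beside the threshold.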